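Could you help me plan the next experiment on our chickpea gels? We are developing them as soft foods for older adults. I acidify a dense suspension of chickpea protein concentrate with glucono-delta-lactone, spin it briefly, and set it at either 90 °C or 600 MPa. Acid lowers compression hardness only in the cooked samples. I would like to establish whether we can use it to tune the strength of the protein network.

Compression hardness reflects both the network and any cavities within it. Acid may set your suspension just enough to retain air during spinning, and cooking merges bubbles that pressure would shrink.

At each acid level, pair hardness with photographs of cut faces and the storage modulus, measured at one frequency in the linear range. Cavities usually affect that modulus less. If it falls with hardness in cavity-free gels, network weakening is plausible. If it holds while cavities grow, suspect air. This explanation comes from visual evidence in other pulses, so check it by degassing before acidifying and remeasuring cavities and hardness.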